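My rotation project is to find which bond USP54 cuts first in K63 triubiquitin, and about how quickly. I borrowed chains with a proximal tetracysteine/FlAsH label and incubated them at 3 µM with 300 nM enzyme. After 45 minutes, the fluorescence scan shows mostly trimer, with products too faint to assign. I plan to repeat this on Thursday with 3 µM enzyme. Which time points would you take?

A fluorescent gel reports what an enzyme does in the presence of the dye, and USP54 works poorly in the presence of FlAsH. Tenfold more protein might strengthen your product bands, but it would conceal that interference. Desalting is no sure remedy, since bound dye could be responsible.

Spend Thursday on ordinary unlabeled trimer instead. Coomassie staining will give you a rough rate and a sensible enzyme concentration, though it cannot tell the two bonds apart.

To distinguish them, make new chains with a lone cysteine in a C-terminal tail on the proximal ubiquitin. Couple TAMRA–maleimide to it, quench, and remove leftover dye. Confirm by Coomassie that these chains are consumed as quickly as unlabeled ones under identical conditions before making further adjustments.

Then try samples at 1, 2, 5, 15, 30 and 60 minutes, scanning before you stain. If the earliest products are fluorescent monomer and dark dimer, the cut lies beside the proximal ubiquitin. Fluorescent dimer points to the distal bond. For an apparent rate, fit the surviving trimer fraction to exp(−k_obs·t).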